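Shine a laser on single bacteria exposed to gentamicin, and the scattered light shows nucleic acid signals rising in some cells and falling in others. Average them, and a susceptible strain can look untouched, so you call it resistant.

Or follow a culture by the heat it releases. A metal can push maximal growth rate up and apparent nutrient affinity down, leaving the observed rate nearly normal and the metal apparently harmless. Each time, opposite changes have met inside one number.

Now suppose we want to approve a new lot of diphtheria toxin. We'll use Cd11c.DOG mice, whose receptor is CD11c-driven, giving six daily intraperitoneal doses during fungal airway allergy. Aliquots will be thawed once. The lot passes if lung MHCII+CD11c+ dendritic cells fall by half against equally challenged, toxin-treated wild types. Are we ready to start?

Notice that our pass mark rests on a mixture, in which one member's gain can erase another's loss. Conventional dendritic cells are our downward-shifting bacteria. And in this model, it happens, CD64+ inflammatory dendritic cells shift upward far enough to fill the gap. We could throw away a perfectly good lot.

Narrowing to CD11b+ cells won't rescue us, because that gate holds both kinds too. Write the pass mark for resolved subsets instead. Count XCR1+ cDC1s and CD26-high Mgl2+ cDC2s apart from the CD26-low CD64+ cells. Count plasmacytoid dendritic cells and alveolar macrophages as well, and suspect the lot if they and the cDC1s persist.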